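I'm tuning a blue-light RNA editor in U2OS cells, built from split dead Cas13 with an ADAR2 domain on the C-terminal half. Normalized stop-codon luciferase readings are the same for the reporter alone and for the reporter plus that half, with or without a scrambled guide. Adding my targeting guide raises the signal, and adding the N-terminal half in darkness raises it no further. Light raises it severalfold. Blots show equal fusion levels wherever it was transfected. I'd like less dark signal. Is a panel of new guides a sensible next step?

Yes, go ahead with the guide panel. Changing guides disappoints when an overexpressed hyperactive deaminase edits the reporter unaided, because that background survives any spacer design. Your deaminase half leaves the reporter at baseline until the targeting guide is present, so that problem is absent here. The other half adds nothing in darkness, which also gives you no reason to move the split site.

Make guides spanning roughly 30 to 50 nucleotides, with several positions for the mismatch opposite the target adenosine. Transfect each with the complete editor into paired lit and dark plates, using your current guide as the benchmark. Keep the deaminase variant and its expression unchanged, and normalize as before.

Rank the guides by lit signal divided by dark signal, discarding any that edit too weakly for your purpose. Shorter spacers may reduce annealing in the dark, but they can also cost induced editing, so let both readings decide. Confirm the best candidates by sequencing RT-PCR products, taking the guanosine peak over the combined adenosine and guanosine peaks.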